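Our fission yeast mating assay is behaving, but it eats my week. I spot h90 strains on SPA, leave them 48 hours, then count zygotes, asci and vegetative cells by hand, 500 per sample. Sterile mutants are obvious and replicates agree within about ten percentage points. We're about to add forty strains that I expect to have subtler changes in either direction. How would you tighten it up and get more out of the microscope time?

I'd use the microscope only for taking pictures, automate the counting, and spend the savings on replicates. At 500 cells, sampling error is only about two percentage points, so much of your spread probably comes from cultures, plates or scoring. Count about 300 cells from each of four independent cultures on different days.

Standardise preculture density, cells per spot, SPA batch and temperature. Randomise positions, include wild type on every plate and analyse differences from that control. Add an earlier time point when wild type reaches half its final efficiency, probably at 12 to 24 hours, because a 48 hour plateau hides faster and slower maters.

Harvest whole spots, since edges and centres differ, and fix in 70% ethanol so you can image in batches. Segment with Cellpose and classify in ilastik or CellProfiler Analyst, validating against about ten hand counted samples and any oddly shaped mutants. If that stalls, use Fiji's Cell Counter on blinded images. Count each zygote or ascus as two cells, and each free spore as half.

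With forty strains, retest hits in a fresh experiment, and expect five point differences to need more replicates. Iodine staining of a duplicate plate will miss subtle changes, but staining single colonies is a cheap way to catch switching variants masquerading as poor maters.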